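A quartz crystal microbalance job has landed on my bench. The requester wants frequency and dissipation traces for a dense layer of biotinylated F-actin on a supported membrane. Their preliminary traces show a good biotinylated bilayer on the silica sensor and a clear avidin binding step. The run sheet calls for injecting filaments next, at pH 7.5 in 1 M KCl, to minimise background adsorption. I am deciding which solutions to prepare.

That injection could give me almost no signal. On a sensor, as on glass, avidin's positive charge brings negative filaments within reach of its biotin pockets, and molar salt screens the pull. I will take the baseline and load in 50 mM KCl, or substitute neutravidin if they insist on 1 M. Background needs its own channel with unbiotinylated filaments, and strong retention there would also send me to neutravidin. Since the guidance comes from qualitative imaging, I will check both salts here, each against its own buffer baseline.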